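If cells aren't doing much, whose fault is it? Put mouse gut bacteria in diluted fecal liquid, and a label for new DNA finds next to nothing. Make half that liquid rich broth and they light up. Probably they just hadn't the supplies to replicate.

Now try growing a water-filter biofilm on sugar-loaded carbon. In a closed flask of groundwater it does badly, because minerals give out. Under flow it thrives, probably because they're continually restocked. Both times, you could blame the subject for the conditions.

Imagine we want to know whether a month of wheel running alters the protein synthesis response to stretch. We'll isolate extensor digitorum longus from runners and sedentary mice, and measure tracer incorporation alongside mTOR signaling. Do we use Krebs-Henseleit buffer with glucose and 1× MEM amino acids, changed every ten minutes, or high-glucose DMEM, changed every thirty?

Notice that we're comparing productive capacity while controlling the entire food supply. When provisions set the limit, strong and weak performers look alike. Our muscles are the bacteria, the buffer is their thin liquid, and we might wrongly announce that running changes nothing.

Won't frequent changes work like the flowing water? Only if the buffer contains enough of what's needed, and we don't know what that is.

What we do know is that in this buffer, stretch can activate mTOR without measurably boosting synthesis, probably because some nutrient falls short. So don't let a handsome phosphorylation blot persuade you. Choose high-glucose DMEM, where both respond. Preincubate for 30 minutes, stretch intermittently by 15% for 90, and label during the last 30. Then check that sedentary muscles increase incorporation before you spend your runners.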